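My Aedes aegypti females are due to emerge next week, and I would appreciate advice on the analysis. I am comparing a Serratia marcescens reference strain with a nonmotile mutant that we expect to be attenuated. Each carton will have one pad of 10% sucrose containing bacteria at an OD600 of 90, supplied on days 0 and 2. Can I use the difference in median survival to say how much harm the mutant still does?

Most people would compare each strain with plain sucrose and attribute the extra deaths to infection. But only those controls have a clean drink. Water restriction can cost mutant-fed mosquitoes over a week while costing wild-type-fed ones just days, exaggerating the mutant's remaining harm. That pattern has limited support, so check it in your colony.

1. Give all treatments a second pad of sterile water, well apart from the sugar, always available and changed daily. Keep sugar renewal identical, and add no clean sugar beside bacteria.
2. Run cartons without water for every treatment from the same emergence. Drop these first if numbers are short.
3. From spare cartons in both conditions, plate about six guts per group selectively at 24 to 48 hours. Aim for four or more positives, with none in controls, and recount later.
4. Subtract each median without water from its counterpart with water. Test the strain-by-water interaction, allowing for carton and cohort, and report the conditions separately.

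Judge the mutant's remaining harm with water present, remembering that lower gut loads could also explain improved survival.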